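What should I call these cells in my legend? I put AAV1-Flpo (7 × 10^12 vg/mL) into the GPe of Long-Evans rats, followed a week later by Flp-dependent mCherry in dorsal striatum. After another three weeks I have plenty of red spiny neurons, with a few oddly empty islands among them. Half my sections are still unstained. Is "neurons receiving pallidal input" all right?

Those empty islands may be striosomes, which could tell you which way the virus traveled. Striatum projects massively to GPe and AAV1 also moves retrogradely, so red fluorescence alone cannot justify your legend. However, GPe boutons are roughly fivefold denser in matrix, whereas neurons projecting to GPe are equally dense in both compartments.

Stain your spare sections for mu-opioid receptor. Count red somata in each striosome and an equal area of neighboring matrix, staying within the reporter's spread, and calculate matrix/(matrix + striosome) per rat. Do likewise for separately labeled, VGAT-positive GPe boutons and for rats given 5% FluoroGold in GPe at least four days before perfusion. Retrograde labeling should sit near one half. A strong shift toward the boutons supports transsynaptic spread.

Your preparation appears to label mainly recipients, but other labs have had mixed results, so run the comparison yourself. Also confirm that a constitutive reporter with the same capsid labels striosomes, since viral preference could produce islands too. If everything holds, write "putative GPe recipients."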